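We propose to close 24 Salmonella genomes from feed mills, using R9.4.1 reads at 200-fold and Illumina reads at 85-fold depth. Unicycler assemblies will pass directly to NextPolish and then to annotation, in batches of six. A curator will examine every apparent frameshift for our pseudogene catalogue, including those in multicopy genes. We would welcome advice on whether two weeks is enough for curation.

Review: The curator's workload depends on an earlier choice, which is that the draft is corrected with the same evidence that largely built it. A check that shares the blind spots of the original work tends to approve its mistakes. Independent evidence can expose them even when it is noisier, provided that the noise can be cleared away later.

Both Unicycler's base accuracy and NextPolish depend on the short reads, which map ambiguously among repeat copies. That is probably why this route leaves several dozen errors per genome. Any indels among them that fall in coding sequence could be catalogued as pseudogenes, and a curator consulting those same reads might agree. Nanopore reads can span the repeats, and their typical homopolymer slips are easily put right.

Please insert a single medaka run, with the model matched to the basecaller, between Unicycler and NextPolish, and specify four NextPolish rounds. Expect around six errors per finished genome. State in the proposal that the intermediate files will hold roughly two thousand errors each, so that nobody annotates them or cancels the step on seeing them. Then take the first batch through the entire pipeline, time its curation, and set the schedule for the other three from that.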